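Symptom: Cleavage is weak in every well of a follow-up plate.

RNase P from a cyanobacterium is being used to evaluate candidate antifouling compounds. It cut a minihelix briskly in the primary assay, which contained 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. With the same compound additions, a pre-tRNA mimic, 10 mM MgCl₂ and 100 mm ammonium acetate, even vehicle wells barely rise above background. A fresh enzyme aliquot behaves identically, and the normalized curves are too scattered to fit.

Likely cause: The DMSO is inhibiting the reaction. Bacterial RNase P may accept as much as 30% when cutting a minihelix in concentrated salts, but only around 2% with a pre-tRNA-like substrate in a leaner buffer. Some assays suffer at 1%. Replacing the enzyme cannot correct this, and defining vehicle wells as full activity disguises it.

Remedy:

1. Set up the mimic in the follow-up buffer with 0, 0.5, 1, 2, 5 and 10% DMSO, omitting compounds. If the reaction is equally poor without DMSO, look elsewhere, starting with substrate annealing and RNA folding.
2. Express each initial rate as a fraction of the rate without DMSO. The highest concentration that stays close to one is your ceiling.
3. Calculate the solvent percentage your curves demand as 100 × highest dose / stock concentration, in matching units. A 400 µM dose from a 10 mM stock demands 4%.
4. If the demand is within the ceiling, use DMSO at that level. If it is above, prepare more concentrated stocks or dissolve fresh solid in PEG 200. Diluting the old stocks into PEG would bring their DMSO along.
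5. For PEG 200, try a final concentration of 10%. Make sure that the compounds remain dissolved, and repeat steps 1 and 2 with PEG.
6. Run a time course in the selected solvent and read plates within its linear portion. Hold solvent constant across doses, and reserve some wells with none.
7. Resolve the products on a denaturing gel to exclude fluorescence artifacts.
8. Support each hit with direct binding and dose-dependent displacement of substrate, and test for binding to the substrate alone. Its IC₅₀ may differ from the primary value by an order of magnitude.

Limits: These tolerances are drawn from only a few bacterial systems, and the mechanism is unconfirmed. Rely on step 2 for your own enzyme.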